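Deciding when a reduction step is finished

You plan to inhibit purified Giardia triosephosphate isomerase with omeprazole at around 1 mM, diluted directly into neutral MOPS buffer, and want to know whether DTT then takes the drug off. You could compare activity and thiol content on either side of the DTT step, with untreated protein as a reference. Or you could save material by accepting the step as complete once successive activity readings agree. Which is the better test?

Steady readings arise whenever inactivation stops, whether or not any drug leaves the protein. When this enzyme has reacted with unacidified omeprazole, DTT produces just such a plateau, with no return of activity or thiols. Successive readings will agree on protein that is still modified, so use the first test.

**Check activity.** Add 5 mM DTT to portions retaining about 75%, 50% and 20% activity. Track them against DTT-free and drug-free controls, and accept only an upward change as reversal.

**Check thiols.** Sample before DTT and 15 minutes after. Remove precipitate by spinning, desalt away drug and DTT, and assay with 1 mM Ellman's reagent in 5% SDS. Process drug-free protein identically.

**If activity stays down,** repeat the reduction with and without denaturant. Thiols returning in both suggest that the drug comes off but leaves lasting damage. Return only with denaturant suggests a buried disulfide. No return supports a non-disulfide modification, without identifying it.

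When DTT brings back neither activity nor thiols, drop it as your drug-removal step.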